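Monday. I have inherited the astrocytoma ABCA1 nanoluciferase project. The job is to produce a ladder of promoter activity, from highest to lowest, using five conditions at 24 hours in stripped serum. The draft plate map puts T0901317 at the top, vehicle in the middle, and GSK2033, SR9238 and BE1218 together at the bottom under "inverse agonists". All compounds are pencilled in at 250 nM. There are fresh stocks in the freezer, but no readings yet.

That bottom rung is only an assumption. Similar compounds with the same label can recruit different coregulators, and BE1218 can bring in the coactivator SRC1 and partially induce ABCA1. My provisional order is therefore T0901317, BE1218, vehicle, then GSK2033 and SR9238 together. Reports on BE1218 disagree and the evidence is slim, so I need our own curves.

I'll titrate downwards from 1 µM, since SR9238 can spuriously raise nanoluciferase above that. Each plate gets vehicle and enough T0901317 points to define its maximum. The score is 100 × (compound − vehicle)/(T0901317 maximum − vehicle), and the signed value at 250 nM sets each rung. Compounds within replicate error share a rung.

For support, I'll measure SRC1 recruitment by TR-FRET, looking mainly at LXRβ, and challenge non-recruiters with 3 µM 24-hydroxycholesterol. Full recruitment won't promote a partial inducer to the top, because efficacy comes from the cells.

Before redrawing the map, I'll check endogenous ABCA1 mRNA and viability. I'll label the negative compounds "suppressors", as they might simply be antagonising endogenous sterols.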